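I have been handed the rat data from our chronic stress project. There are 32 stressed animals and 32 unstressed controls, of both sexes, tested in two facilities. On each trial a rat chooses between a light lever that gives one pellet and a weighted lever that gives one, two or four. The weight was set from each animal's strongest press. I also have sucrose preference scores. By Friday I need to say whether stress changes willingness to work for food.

My instinct is to fit a mixed model and trust it with individual differences. But what if some rats take the weighted lever every time, even for one pellet? Normally distributed random effects may describe that cluster poorly.

In people, such inflexible responders can be about three times as common among patients as controls. Findings vary between labs, and I cannot assume they carry over to rats, so I need my own count.

If a fraction p always chooses hard and the rest do so at rate f, I will observe p + (1 − p)f. A larger p under stress would make that group look keener for one pellet, flatten its reward slope, and perhaps hide a deficit at four pellets. So I will fix these steps now:

1. I will plot each rat's proportion of hard choices by reward, flagging always-hard and always-easy animals separately.
2. I will report both counts by group and compare them with Fisher's exact test.
3. I will fit the same mixed logistic regression with and without flagged rats, using group, reward, their interaction, age, sex, facility, and animal intercepts and slopes. The full sample will be primary.
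4. From each fit I will give group contrasts and confidence intervals at every reward and for four pellets minus one.
5. I will compare flagged and other rats on sucrose preference and calibrated load, accounting for group.
6. I will relate sucrose preference to choices in both samples.

The counts and paired fits matter most. If flagged rats are rare and balanced, little should change. If the fits disagree, I cannot just keep the trimmed one, because exclusion selects on the outcome and pulls down whichever group loses more always-hard animals. I would report both how often each group is inflexible and how the flexible rats differ.

Nor will I call those animals highly motivated. Their lever might simply be too light.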